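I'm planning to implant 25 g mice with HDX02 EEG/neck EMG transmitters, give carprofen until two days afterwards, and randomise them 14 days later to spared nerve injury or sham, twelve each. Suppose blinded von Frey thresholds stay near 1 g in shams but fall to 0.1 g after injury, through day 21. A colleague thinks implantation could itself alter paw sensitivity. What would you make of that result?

Your colleague's mechanism is possible. The transmitter weighs roughly 2 g, and its pocket, leads and sutures could cause inflammation or shift weight between the hind paws. But both groups carry the same hardware and are randomised after recovery, and your shams stay near 1 g, an ordinary mouse threshold. To explain a tenfold fall, the implant would have to act almost exclusively in injured mice. It might prime their response somewhat, but spared nerve injury routinely produces a fall this large unaided.

The drugs could also do more than intended, since carprofen and anaesthesia can dampen early sensitisation. However, carprofen ends twelve days before nerve surgery, many half-lives earlier, and the anaesthetic is long gone. The second anaesthetic, thigh incision, handling and mesh floor are shared with the shams, whose stable thresholds argue against any important lasting effect.

I would read this as robust mechanical hypersensitivity caused by nerve injury and lasting through day 21, assuming you test the spared sural territory as usual. Implantation is not a credible explanation for the difference. You would need unimplanted injured and sham groups only to claim that the effect is exactly the same size without a transmitter.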